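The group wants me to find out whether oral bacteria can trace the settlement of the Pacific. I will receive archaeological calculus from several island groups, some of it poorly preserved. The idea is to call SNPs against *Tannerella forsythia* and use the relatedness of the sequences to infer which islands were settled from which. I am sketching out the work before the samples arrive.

My route map will only make sense if I compare the same species between islands. *Candidatus* Tannerella abscondita is found in calculus across continents and maps to *T. forsythia*. Two islands might look closely connected just because that species dominates both, however convincing the coverage and damage are.

I will begin by assembling the better samples, clustering their genomes with references from throughout the genus at 95% average nucleotide identity, and checking that the clusters are clades and do not reflect assembly quality.

Every sample still needs its own test, especially those too poor to assemble. I will map to *T. forsythia* alone, repeat with *Ca.* T. abscondita and *T. serpentiformis*-group genomes competing, and compare destinations and mismatches other than damage.

If a sizeable share moves and fits better, I will map against all species clusters, with oral metagenome-assembled genomes among the references. I cannot assume this removes every misplaced read, so I will mark the mixtures.

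I will infer migration only from single-species alignments, and trust only routes that hold without the mixed samples.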